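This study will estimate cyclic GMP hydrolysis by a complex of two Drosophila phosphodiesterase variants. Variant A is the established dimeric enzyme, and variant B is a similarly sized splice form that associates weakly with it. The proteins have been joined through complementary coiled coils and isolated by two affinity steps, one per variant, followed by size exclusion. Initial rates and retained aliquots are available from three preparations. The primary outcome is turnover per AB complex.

Composition will be established before any rate is attributed to AB. The purification cannot guarantee removal of AA, which may coelute in roughly equal amounts and bias turnover in either direction.

We will quantify variant-specific peptides against calibrated standards to obtain the molar ratio R of A to B in each retained aliquot. After checking that free subunits and BB are negligible, we will calculate the heterodimer fraction as f = 2/(R + 1).

AA will be assayed under matched conditions. The primary estimate will be k_AB = [k_obs − (1 − f) × k_AA]/f, where k_obs is turnover per total dimer. Intervals will include uncertainty in f and both rates.

Because independent contributions are assumed, we will seek a mutation that suppresses AA while preserving AB, remeasure composition, and compare estimates. The model for this control is EGFR dimerization arm replacement, which disrupts homodimers yet retains HER2 pairing and phosphorylation. Our enzyme will require a different mutation.

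Where composition cannot be measured, we will report preparation activity with an undetermined homodimer contribution. All conclusions will apply to tethered complexes.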